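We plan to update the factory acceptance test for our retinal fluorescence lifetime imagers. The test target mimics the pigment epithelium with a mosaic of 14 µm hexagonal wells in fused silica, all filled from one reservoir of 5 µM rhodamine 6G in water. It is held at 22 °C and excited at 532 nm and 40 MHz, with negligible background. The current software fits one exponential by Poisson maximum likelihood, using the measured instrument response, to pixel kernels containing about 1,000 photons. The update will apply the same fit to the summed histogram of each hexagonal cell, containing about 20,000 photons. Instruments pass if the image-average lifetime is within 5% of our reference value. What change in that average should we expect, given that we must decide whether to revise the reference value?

My first thought is that more photons should tighten each fit without moving the average, but lifetime fits can be biased at low counts, so I should check whether the old value contains a bias that the update would remove.

Least-squares fitting of sparse histograms can have that problem, but this is Poisson maximum likelihood with a measured response and negligible background. Its relative bias is of order one over the photon count, or 1/1,000 = 0.1% now and 1/20,000 = 0.005% afterward. Both are tiny against 5%.

Pooling could matter if it mixed different lifetimes, since a summed histogram weights regions by brightness. That would concern me in real pigment epithelium, but these wells hold one solution at one temperature, and dilute rhodamine 6G decays essentially as a single exponential. At 5 µM in such small wells, dimers and reabsorption should be negligible. Dye adsorbed on the silica might decay differently, but its photons would enter both analyses, leaving only a small change in weighting.

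I also wonder about incomplete decay. The pulse spacing is 1/(40 MHz) = 25 ns, and the lifetime is about 4 ns, so the fraction surviving to the next pulse is exp(−25/4), or about 0.2%, in either version. Pile-up depends on photons detected per pulse, which summing in software cannot alter. Timing differences across a single 14 µm well should likewise be negligible beside a nanosecond decay.

What does change is the scatter of individual fits, ideally from 1/√1,000 ≈ 3.2% to 1/√20,000 ≈ 0.7%. The image average already draws on essentially the same photons, so it gains little even in precision.

I expect effectively no change in the average, a few tenths of a percent at most, and I am highly confident of that. Keep the existing reference value.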